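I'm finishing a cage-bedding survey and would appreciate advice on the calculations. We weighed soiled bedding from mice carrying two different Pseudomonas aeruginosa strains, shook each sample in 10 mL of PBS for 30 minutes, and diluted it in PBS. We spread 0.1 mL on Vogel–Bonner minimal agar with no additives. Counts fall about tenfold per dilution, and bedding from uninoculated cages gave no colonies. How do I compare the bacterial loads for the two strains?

Go ahead with the standard calculation. Half an hour in PBS is a concern when P. aeruginosa is subsequently plated on LB-triclosan agar, where surviving cells may fail to produce colonies in a strain-dependent way. Your minimal agar contains no triclosan and supports PBS-exposed cells, so that source of undercounting is absent. Choose a countable plate for each sample, and calculate CFU/g as colonies × dilution factor × 10 mL ÷ (0.1 mL × bedding grams). Compare the log values between strains, with each cage as one replicate. There is no reason to replate.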